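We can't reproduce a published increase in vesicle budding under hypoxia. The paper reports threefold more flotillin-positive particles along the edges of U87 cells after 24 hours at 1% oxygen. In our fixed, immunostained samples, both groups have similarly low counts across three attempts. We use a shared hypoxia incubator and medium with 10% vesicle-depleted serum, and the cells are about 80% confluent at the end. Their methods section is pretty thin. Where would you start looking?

I'd start with sample preparation, because equally low counts in both groups suggest you may be losing the particles. In order, I'd check these:

- Washing and even dilute detergent can remove large buds while the fixed cells stay put. Skip the rinse, add an equal volume of warm 8% PFA to the medium for 15 minutes, and use 0.05% saponin throughout staining instead of routine Triton or methanol. Alternatively, fix for 45 minutes at 37°C, permeabilize with 0.0015% SDS plus 0.0006% Triton X-100 in PBS for eight minutes at room temperature, wash once gently and stain without detergent. Either may need adjusting for U87 cells.
- The cells may not stay hypoxic. Shared incubators recover slowly after opening, so log oxygen or use a sealed chamber, pre-equilibrate the medium overnight, and fix immediately.
- At 80% confluence, few free edges remain. Aim for 40 to 50% and count per length of free edge, using confocal stacks at 60x or higher.
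- Serum conditions or cell stocks may differ. Ask the authors about both, along with their fixation and permeabilization protocol, counting threshold and a raw image.

For the next run, compare your current and gentler preparations at both oxygen levels, adding fluorescent WGA before permeabilization to outline buds. Count them then and after staining, since even gentle processing loses some. Blot a parallel dish for HIF-1α at four to six hours, lysing immediately because it degrades within minutes in air.

More particles with gentle handling implicates preparation, while absent HIF-1α induction points to the exposure. If hypoxia is confirmed and counts stay flat, measure vesicles in the medium per viable cell before concluding that the effect doesn't reproduce.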